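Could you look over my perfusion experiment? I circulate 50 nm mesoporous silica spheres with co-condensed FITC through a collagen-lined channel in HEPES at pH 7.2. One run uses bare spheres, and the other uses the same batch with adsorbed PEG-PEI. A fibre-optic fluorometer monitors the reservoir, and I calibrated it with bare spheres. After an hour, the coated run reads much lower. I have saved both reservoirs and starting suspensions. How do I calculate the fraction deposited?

Fluorescein reports its surroundings as well as its amount. Adsorbed PEG-PEI can make these particles roughly 5 to 20 times dimmer in neutral buffer, even though a positive surface might suggest brightening. For your spheres, plan for the upper end. Your calibration could therefore report heavy deposition when nothing has stuck.

Measure the saved liquids again as follows.

1. Dilute each starting suspension in perfusion buffer to make its own standard series, including a blank.
2. Bring standards and reservoir samples to 1 M NaOH, using identical volumes, and rock overnight. The silica dissolves, leaving all the dye in the same alkaline environment.
3. Read at about 490 nm excitation and 520 nm emission.
4. Calculate C = (signal − blank)/slope with the matching curve. At constant volume, the fraction lost from circulation is 1 − C/C₀, where C₀ is the starting concentration.

The dimming range rests on little evidence, so check your stocks at equal silica concentration and one gain. Calculate R = (coated − blank)/(bare − blank) before and after digestion. Recovery towards 1 implicates the dye's surroundings, while a lasting gap suggests lost dye.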